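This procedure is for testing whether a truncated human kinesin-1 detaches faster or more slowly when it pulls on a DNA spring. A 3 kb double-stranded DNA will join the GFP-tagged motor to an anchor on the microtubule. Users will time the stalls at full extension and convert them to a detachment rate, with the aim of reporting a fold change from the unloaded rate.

1. Measure two unloaded durations in the same movies, one for bare motors and one for motors trailing unanchored, Cy5-labeled DNA. A single control can mislead, because free DNA prolongs runs roughly 1.5-fold in at least one kinesin-1 truncation, with the exact amount still in doubt.
2. Use about three independent chambers, with imaging and track lengths adequate for twice the bare mean. Clipping long runs would hide a difference.
3. Fit both populations with one minimum duration, so that they are scored alike.
4. Bootstrap the ratio of fitted means. Collect more runs if the interval is wide, because an inconclusive comparison does not show a match.
5. Time anchored stalls separately, without applying the free-DNA factor, which does not describe a taut spring. State your slip detection limit, as small backward slips can escape notice.
6. Invert each mean to obtain a rate. If the unloaded ratio is tightly around 1, report one fold change. Otherwise, report the loaded rate relative to both unloaded rates.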